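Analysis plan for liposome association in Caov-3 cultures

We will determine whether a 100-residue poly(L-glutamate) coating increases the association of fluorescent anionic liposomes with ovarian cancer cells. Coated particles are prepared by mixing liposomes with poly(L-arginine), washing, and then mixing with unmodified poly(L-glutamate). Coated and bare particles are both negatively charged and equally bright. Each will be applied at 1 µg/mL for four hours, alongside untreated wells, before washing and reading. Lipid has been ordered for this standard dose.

Extra lipid would be warranted if poly(L-glutamate) were densely grafted by its ends, which can shield liposomes and reduce association roughly tenfold. Here the chains are adsorbed over a polycation, a format expected to increase association, so the standard dose and order stand. We will subtract the untreated reading from each well and divide the coated mean by the bare mean. We will report that ratio with its confidence interval across independent experiments, describing it as association because it includes both surface binding and uptake.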